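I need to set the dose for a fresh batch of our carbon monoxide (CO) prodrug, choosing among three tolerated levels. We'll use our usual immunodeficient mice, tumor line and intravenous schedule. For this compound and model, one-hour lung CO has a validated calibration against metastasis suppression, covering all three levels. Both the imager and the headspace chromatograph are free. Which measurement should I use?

Lung CO is quicker, though it adds what I deliver to what the animal already contains. A large constant share can make a real change in the rest hard to see. That is probably why effective prodrug doses sometimes leave tissue CO looking flat, and why selection normally rests on tumor response against CO-depleted product.

For that to mislead me, though, effective and ineffective dosing would have to give indistinguishable readings. Our calibration says that they don't, for this very compound, model and sampling time. Tissue CO is a legitimate basis for selection once it's known to track response.

I'll therefore use the chromatograph. I'll dose at the three levels, collect lungs at one hour with our standard controls and group sizes, and take the lowest dose that reaches the calibrated effective range.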